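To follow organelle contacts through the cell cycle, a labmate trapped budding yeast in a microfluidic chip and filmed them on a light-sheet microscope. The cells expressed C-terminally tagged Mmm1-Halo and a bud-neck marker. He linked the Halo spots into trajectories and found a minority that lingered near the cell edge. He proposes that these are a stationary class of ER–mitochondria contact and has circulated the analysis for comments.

A spot appears in these movies wherever enough labelled Mmm1 gathers. Because Mmm1 is anchored in the ER, it can gather without a mitochondrion nearby. Expect roughly one in four cells carrying a C-terminal fusion to show such clusters, with other ERMES subunits undetectable there. Better optics will record them just as faithfully as contacts.

The stationary class could therefore include these clusters. The bud-neck channel cannot settle this, and long persistence has not been shown to certify a contact. Healthy division and ordinary spot numbers offer no assurance either.

I recommend filming endogenous Mdm34 with a C-terminal Halo tag alongside a matrix marker. Cover each cell with planes 0.2–0.3 µm apart, and accept a trajectory only if the spot borders or overlaps a mitochondrion in individual planes throughout the movie. Require newly appearing spots to last one minute. Then ask whether the stationary class remains.

To assess the original strain, add mitochondrial and Mdm12 labels and measure how often stationary spots lack them. Avoid calling those spots aggregates, since their nature is unknown.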